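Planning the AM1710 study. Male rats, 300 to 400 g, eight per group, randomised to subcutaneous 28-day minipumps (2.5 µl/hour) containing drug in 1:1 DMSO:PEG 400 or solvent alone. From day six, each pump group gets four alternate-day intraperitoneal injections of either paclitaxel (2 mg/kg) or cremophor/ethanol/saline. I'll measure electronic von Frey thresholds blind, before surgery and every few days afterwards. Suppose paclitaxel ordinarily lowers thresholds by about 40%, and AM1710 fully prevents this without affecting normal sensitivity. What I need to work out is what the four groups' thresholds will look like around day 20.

If this study misled you despite tidy controls, the first place I would look is the solvent, because every rat receives it. A shift caused by weeks of DMSO and PEG 400 would be shared across groups and invisible in comparisons between them. To change your answer, it would have to mask much of a 40% fall or impair paw withdrawal. The pump delivers 60 µl a day, including 30 µl of DMSO, which is roughly 0.1 g/kg daily. That is a low exposure, spread over 24 hours, and marked analgesia or motor impairment is unlikely. Local irritation is possible, but it would be on the back, away from the tested paws. Your presurgical readings and those before day six would also reveal a substantial shift.

The other step your controls cannot see is drug delivery, since a failed AM1710 pump would look like an ineffective drug. However, 50% DMSO in PEG is within the usual compatibility limits for these pumps, and it is a sensible solvent for a lipophilic compound. Day 20 is also comfortably within their working life. Provided the drug is fully dissolved at loading, systematic failure is unlikely, and residual volumes at removal give a simple check on pumping.

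Paclitaxel injections fall on days 6, 8, 10 and 12, so hypersensitivity should be established by day 20. I would expect the solvent-pump plus paclitaxel group to sit at about 60% of baseline. The other three groups, solvent plus cremophor vehicle, AM1710 plus cremophor vehicle, and AM1710 plus paclitaxel, should all remain near 100%. With an illustrative baseline of 70 g, that means about 42 g in one group and 70 g in the others. Because the drug is still being infused then, showing that protection outlasts treatment would need readings after pump removal.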